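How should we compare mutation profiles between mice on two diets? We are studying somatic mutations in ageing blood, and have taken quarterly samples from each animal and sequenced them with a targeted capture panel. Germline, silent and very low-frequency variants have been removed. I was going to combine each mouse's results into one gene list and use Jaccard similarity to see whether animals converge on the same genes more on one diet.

Best answer: Run that comparison both with and without variants found in only one bleed. Each mouse holds an evolving cell population, and a short-lived clone or calling error can contribute a gene that other mice lack. That lowers J = |A∩B| / |A∪B|, so the diet with more such calls appears less convergent. Your allele frequency limit misses those that briefly rise above it, and correcting for random overlap does not take them out.

Within each mouse, identify the exact variants present in two or more bleeds, and make a second gene list from them. Two different variants seen once each in the same gene do not qualify. Check whether the number of excluded genes follows diet, coverage or capture batch. For both lists, report the difference in mean within-diet J, with a P value from permuting diet labels among mice.

If the difference fades and the less convergent group had more exclusions, isolated detections probably produced it. Use the second lists for conclusions about durable clones, and check whether readmitting large clones first detected at the final bleed alters the answer.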